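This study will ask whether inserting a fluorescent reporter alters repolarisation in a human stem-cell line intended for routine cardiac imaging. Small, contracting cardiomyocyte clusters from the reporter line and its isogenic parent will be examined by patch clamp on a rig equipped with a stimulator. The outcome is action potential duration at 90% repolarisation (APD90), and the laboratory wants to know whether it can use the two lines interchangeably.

**Endpoints.** Spontaneous APD90 and paced APD90 will be analysed with equal care, each at a significance level of 0.025 to allow for two tests. Pacing controls rate, but it can leave undetected a difference that natural beating shows. That outcome is established for immature clusters of one genetic background with KCNH2 N996I and differing placement of K897T. We will check whether it extends to our lines, because a missed difference would wrongly clear the reporter.

**Recording.** We will first collect stable, unstimulated activity by perforated patch, applying no holding current. We will then deliver 3 ms pulses at 1.2–1.3 times threshold, at 1 Hz, until APD90 is steady.

**Capture.** The number of clusters following the stimulus, out of those attempted, will be reported by line at each rate used. We will avoid rates of about 2 Hz and above, where slowly repolarising clusters can drop out and bias the remainder.

**Measurements.** At least ten consecutive beats in each condition will supply mean APD90, cycle length, upstroke velocity and take-off potential. Take-off potential is the voltage immediately preceding the upstroke, and it can show a difference that maximum diastolic potential misses.

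**Rate.** Longer cycles usually lengthen APD90. If the longer-duration line is also slower, we will compare clusters within the shared range of cycle lengths. Any correction formula must first be validated on our paced recordings.

**Disagreement.** A difference confined to spontaneous beats will be attributed to masking by pacing only if the gap between lines clearly narrows in the same clusters when paced. Otherwise, insensitive paced recordings remain a possible explanation, and we will next try field potentials in monolayers at 0.8 Hz, recognising that this also changes the preparation and readout.

**Decision.** We will report both comparisons with confidence intervals and accept the reporter line only when both support similar repolarisation.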